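This entry covers choosing particle size for premixed pastes of Mg3(PO4)2, diammonium hydrogen phosphate (DAHP) and glycerol that set in water at 37 °C. Milling finer to get more struvite backfires in these pastes. Going from a median size of 13 µm to 3.5 µm loses about nine tenths of the struvite present at three days and roughly triples the dittmarite, without lowering the fraction of residual Mg3(PO4)2. It also more than doubles the injection force.

Struvite holds six crystal waters and dittmarite only one, and dittmarite probably forms because water is scarce during setting. Why fines favour it is unsettled. They may hinder water entry, or prolonged milling may instead make a more reactive powder that favours dittmarite even when water enters freely.

For struvite, keep the powder coarse. Mix 6 g of 13 µm Mg3(PO4)2 with 1.5 g of DAHP (median 67 µm) and 3.2 g of glycerol, giving a powder-to-liquid ratio of 2.95 g/mL. Even then, expect some dittmarite and about two fifths residual powder.

For easier injection, use 4.5 g of coarse and 1.5 g of fine Mg3(PO4)2. This blend gives up some struvite, but holds together better in water and, when fresh, needs about a third of the coarse paste's force. A month of storage raises its force four- to fivefold. Measure force in the intended syringe after the intended storage time, and if it has risen too far, first try drying the powders and glycerol before mixing. Changing from a 13.6 mm barrel with a 2 mm outlet to a 10.6 mm barrel with a 3 mm outlet cuts the blend's force about tenfold.

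One way to make coarse powder is to dry-mill 125 g, sieved to 355 µm or less, for 1 h in a planetary mill with four 25 mm zirconia balls. For fines, mill 125 g for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, then dry it.

These trends hold for this recipe with powders milled in these two ways. With other carriers, proportions or specimen sizes, start coarse anyway, since that takes less milling. Before reformulating a working cement, including one mixed directly with water, set coarse and fine versions at the intended thickness for three days and compare them by X-ray diffraction.

Adding more fines is right when cohesion in water matters more than struvite content or injection force. Otherwise, default to coarse powder, and blend in one quarter fines when fresh paste must inject easily.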